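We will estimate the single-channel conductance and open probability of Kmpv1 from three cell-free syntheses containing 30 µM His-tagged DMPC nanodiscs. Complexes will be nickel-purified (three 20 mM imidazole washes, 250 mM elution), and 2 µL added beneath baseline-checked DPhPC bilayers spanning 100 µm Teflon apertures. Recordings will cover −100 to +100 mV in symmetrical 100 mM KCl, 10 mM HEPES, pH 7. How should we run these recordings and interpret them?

A quiet baseline tests the bilayer before the sample arrives, so a wrong result could come from something added with the channel. Nanodiscs or carried-over material might produce fluctuations, but to corrupt the estimate these would need to mimic repeated openings of one amplitude. That is unlikely with detergent-free, washed discs and a stable DPhPC membrane, and imidazole falls to roughly 0.25–0.5 mM in a 1–2 mL chamber. Membrane defects usually give irregular, unselective events. A template-free synthesis purified identically checks for these and for stray pores from the extract.

A second unseen error is miscounting. Several channels can inflate apparent open probability, while a nearly always open channel can be mistaken for leak. Multiple insertion is common, but dilution and long recordings usually expose it. Similarly, openings faster than the filter would lower the apparent conductance, which matters only if events lack flat tops or their amplitude changes with bandwidth.

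The plan is sound. Dilute the eluate until single insertions predominate, then record for about a minute per voltage in 20 mV steps, initially filtering at 1 kHz and sampling at 5 kHz or more. Obtain conductance from the slope of open-minus-closed current against voltage, expecting reversal near zero. Calculate open probability from idealised traces with one channel, reporting NPo when the number is uncertain. Finish with a KCl gradient and barium to confirm identity and the closed level. Consistent, potassium-selective steps across the three syntheses can be attributed to Kmpv1. If steps remain unresolved, report mean current and use noise analysis.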